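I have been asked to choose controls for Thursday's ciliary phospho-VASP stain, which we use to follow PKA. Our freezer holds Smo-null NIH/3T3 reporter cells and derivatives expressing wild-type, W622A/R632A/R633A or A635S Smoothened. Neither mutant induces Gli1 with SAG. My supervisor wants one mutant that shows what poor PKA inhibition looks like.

My first instinct is the triple mutant, but its dead Gli1 response doesn't tell me how it will stain. It can still push phospho-VASP down, leaving me a control that resembles wild type. I'll thaw A635S, which weakens suppression, supposedly because PKA phosphorylates the new serine and lets go. I won't assume it matches the null.

I need separate predictions and parallel wells for staining and Gli1. Reports are sparse and conflicting, so I'll first check both mutants against null and wild-type cells, matching ciliary SMO across the expressing lines.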